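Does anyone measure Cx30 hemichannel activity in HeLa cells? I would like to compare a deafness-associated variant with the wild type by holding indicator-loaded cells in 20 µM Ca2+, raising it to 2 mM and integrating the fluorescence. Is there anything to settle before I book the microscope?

**Best answer**

Test your starting Ca2+ first. In Cx26-overexpressing HaCaT cells, starting at 20 µM eliminates a broad, delayed wave that appears from 60 µM. Much of the area goes with it, so active channels can look weak. That isn't established for your cells, so run replicates at both levels, with and without a validated hemichannel blocker. Keep 20 µM only if the wave persists and the gap between blocked and unblocked areas is clear and no smaller. If neither level gives both, check expression and start higher. If only 60 µM does, use that.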